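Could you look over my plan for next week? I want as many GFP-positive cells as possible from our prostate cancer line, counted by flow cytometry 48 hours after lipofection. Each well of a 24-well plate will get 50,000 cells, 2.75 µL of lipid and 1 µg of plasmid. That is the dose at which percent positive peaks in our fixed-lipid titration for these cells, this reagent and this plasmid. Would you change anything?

Your plan is sound. A full microgram can cost you expressing cells in a line that reacts strongly to foreign DNA. In PC-3 cells given an EF1α-driven GFP plasmid with Lipofectamine LTX, a tenth of the DNA with unchanged lipid lifts the positive fraction from roughly 40% to 70%.

Your titration already answers that concern, because it holds lipid constant, uses your own materials and favors 1 µg. Cutting the dose would only lose you positive cells. Go ahead with 1 µg and 2.75 µL per well, and read the plate at 48 hours.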